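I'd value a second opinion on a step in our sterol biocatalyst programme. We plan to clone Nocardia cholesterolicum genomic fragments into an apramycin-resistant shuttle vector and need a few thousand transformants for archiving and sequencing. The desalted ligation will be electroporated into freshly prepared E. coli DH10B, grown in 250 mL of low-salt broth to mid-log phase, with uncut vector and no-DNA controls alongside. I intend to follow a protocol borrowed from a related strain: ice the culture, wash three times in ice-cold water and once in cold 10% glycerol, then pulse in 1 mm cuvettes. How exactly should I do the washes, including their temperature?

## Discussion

The cells being washed are E. coli DH10B, and Nocardia only supplies the DNA. Any peculiarities of its waxy envelope or its response to chilling are therefore irrelevant to this step. DH10B is a standard electroporation host, so a cold water and glycerol protocol from a related strain should transfer well.

Could the DNA still cause trouble? Foreign methylation can reduce library recovery, but DH10B lacks the Mcr and Mrr systems as well as EcoKI restriction. Some GC-rich or toxic inserts may be underrepresented, which no change in washing would fix. Apramycin selection works in this host, and desalting removes the main cause of arcing. A few thousand transformants is a modest target, and the uncut vector will distinguish poor cells from a poor ligation. I find no reason to depart from the usual method.

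I would harvest at an OD600 of about 0.5 to 0.6, chill the culture on ice for 20 minutes, and spin at roughly 4,000 g for 10 to 15 minutes at 4 °C. I would then wash three times in sterile, ice-cold ultrapure water, using about 250, 250 and 125 mL, with the same spin each time. Each pellet should be resuspended by gentle swirling in a small volume before topping up, and decanted promptly because it loosens as the salt disappears. After a last wash in 20 mL of ice-cold 10% glycerol, I would resuspend in the same solution to about 0.5 mL.

For each pulse, I would use 25 to 40 microlitres of cells with 1 to 2 microlitres of ligation in a chilled 1 mm cuvette, at 1.8 kV, 25 microfarads and 200 ohms. Immediate addition of SOC and an hour at 37 °C should precede plating.

I am confident the washes can go ahead as planned, at 0 to 4 °C throughout.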